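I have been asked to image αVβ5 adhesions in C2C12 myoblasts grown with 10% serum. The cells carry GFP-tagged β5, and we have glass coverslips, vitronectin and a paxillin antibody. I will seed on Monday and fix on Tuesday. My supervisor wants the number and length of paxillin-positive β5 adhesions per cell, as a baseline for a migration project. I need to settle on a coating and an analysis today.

Vitronectin binds αVβ5, so it is my first thought. Is one day long enough? It would be too short if I needed large non-canonical networks, which can take about ten days to appear on vitronectin. For those I would use fibrillar collagen I, allow one to three days, and identify them by integrin and stonin1, since most of their area lacks clathrin.

However, the structures I am counting contain paxillin. They are focal adhesions, and vitronectin gives those within a day. The slow arrival of networks has no bearing on this job, so I will keep the usual coating.

I will coat the glass with vitronectin at 5 µg/mL, seed sparsely enough to distinguish individual cells, and fix at 24 hours. After staining paxillin, I will image both channels by TIRF with the same settings throughout. I will segment the paxillin signal, keep the objects that also contain β5, and record their number and long-axis length for each cell. Requiring both markers will exclude any non-canonical adhesions, because those lack paxillin.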